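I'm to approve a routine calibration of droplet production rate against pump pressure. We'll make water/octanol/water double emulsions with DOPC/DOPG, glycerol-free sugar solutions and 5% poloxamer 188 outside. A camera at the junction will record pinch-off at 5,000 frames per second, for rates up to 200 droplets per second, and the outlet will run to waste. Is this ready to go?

Missing droplets between frames would be the obvious concern, but I'll have at least 25 frames for each.

What catches my eye is a standard additive level used without one of its usual companions. A dose tolerated in the full mixture can do damage in a reduced one. Here, 5% poloxamer without glycerol can burst vesicles while the octanol separates. Labs disagree on how often, for unknown reasons, so anyone collecting vesicles should test a small batch for dye retention and try 0.1% w/v if they burst.

To spoil a count, though, the bursting has to come before the counting. I'm counting at pinch-off, when each droplet still has its whole oil shell. Separation comes downstream, in material we're discarding. Every vesicle could break there and my rates would stand. I'll approve the calibration as written, at 5%.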